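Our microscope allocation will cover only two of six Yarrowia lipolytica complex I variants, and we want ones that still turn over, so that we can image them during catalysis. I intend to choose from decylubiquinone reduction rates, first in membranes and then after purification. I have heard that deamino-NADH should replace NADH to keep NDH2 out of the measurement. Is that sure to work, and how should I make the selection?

It works well, but expect a small background. NDH2 can co-purify with Yarrowia complex I, and with NADH it makes an inactive variant look active and piericidin-resistant. Carryover varies widely between preparations, so an NADH ranking could send dead enzyme to the microscope. NDH2 uses deamino-NADH (dNADH) poorly, and switching largely removes the false rate.

1. Use dNADH at both stages, with wild type alongside. Keep it for purified enzyme even if the gels look clean, since NDH2 activity can be present without a visible band.

2. Screen membranes with and without piericidin A. Leave near-background rates unnormalized, because dividing by a low complex I content inflates background into apparent turnover. Report content separately from dNADH-driven reduction of APAD+, which reports on the flavin site.

3. Assay purified candidates at 0.5 µg/mL and 32 °C in 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin, 0.15% CHAPS and 200 µM decylubiquinone. Add 200 µM dNADH, with and without 1 µM piericidin A.

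4. Follow 340 minus 380 nm. Divide the decrease per minute by 4.81 mM⁻¹ cm⁻¹, the path length in cm and the enzyme concentration in mg/mL to get µmol min⁻¹ mg⁻¹.

5. Take inhibited wild type as the background, and drop variants whose uninhibited rates sit at that level.

6. For a stubborn insensitive rate, run that variant and wild type with both donors, each with and without piericidin. An insensitive rate seen only with NADH points to NDH2. One that persists with dNADH above inhibited wild type needs investigating as true resistance or a flavin-site side reaction, so set that variant aside for now.

Give the microscope time to the two variants with the largest piericidin-sensitive dNADH rates clearly above background.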